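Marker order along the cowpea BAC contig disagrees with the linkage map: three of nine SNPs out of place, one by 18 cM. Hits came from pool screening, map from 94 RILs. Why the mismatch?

There are probably two causes: limited map resolution for small swaps, and a wrong assignment for the 18 cM outlier.

1. With 94 RILs, one recombinant represents roughly 0.5 cM, so a miscall can reverse close markers. Inspect the genotypes, and favor physical order if only one or two lines disagree.

2. Pool deconvolution errors or paralogs can misplace a marker. Test the individual BACs by PCR and sequence the products, starting with the outlier.

3. The contig may be chimeric. If the hit holds, look for a thin join or roughly 20% or more questionable (Q) clones, a warning that may not apply in every map. Try a stricter rebuild, but false joins sharing many bands can survive it.

Check either way by aligning the SNP flanks and BAC ends to the cowpea reference, which also tests the genetic placement. Split the contig if groups of at least two clones anchor far apart, and simply remove a lone stray.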